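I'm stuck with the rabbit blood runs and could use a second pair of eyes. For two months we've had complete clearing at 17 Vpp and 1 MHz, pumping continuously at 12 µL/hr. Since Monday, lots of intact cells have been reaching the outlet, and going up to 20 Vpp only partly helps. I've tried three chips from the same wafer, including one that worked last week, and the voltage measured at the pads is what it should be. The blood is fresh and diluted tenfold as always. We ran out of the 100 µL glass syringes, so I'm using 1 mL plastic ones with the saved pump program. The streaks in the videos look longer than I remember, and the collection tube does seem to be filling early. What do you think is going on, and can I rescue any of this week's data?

The syringe swap is almost certainly the cause. The pump converts flow rate into plunger speed using the stored diameter. A 100 µL glass syringe has a bore of about 1.46 mm and a 1 mL plastic one about 4.7 mm, so you're probably delivering around 125 µL/hr. Cells get a tenth of their usual time in the field, which also explains the long streaks and the early filling.

Check the stored diameter, enter the correct one and return to 17 Vpp. To confirm, weigh the output into a covered tube for 30 minutes. You should collect about 6 mg, against roughly 60 mg with the old program.

Plastic syringes can stick and pulse at such low rates, so purge bubbles and let the flow settle before collecting. If intact cells still come through in bursts, borrow a small glass syringe. Blood cells will also settle in the wider barrel, so remix between runs.

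This week's data are usable at their true flow rate. Multiply the nominal rate by the square of the ratio of actual to programmed diameter, and check it against collected volumes or streak lengths at the same camera exposure. Don't pool these runs with the earlier ones or try to scale the lysis percentages back. Repeat those you need at 12 µL/hr, and keep the rest as a useful comparison of residence times.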